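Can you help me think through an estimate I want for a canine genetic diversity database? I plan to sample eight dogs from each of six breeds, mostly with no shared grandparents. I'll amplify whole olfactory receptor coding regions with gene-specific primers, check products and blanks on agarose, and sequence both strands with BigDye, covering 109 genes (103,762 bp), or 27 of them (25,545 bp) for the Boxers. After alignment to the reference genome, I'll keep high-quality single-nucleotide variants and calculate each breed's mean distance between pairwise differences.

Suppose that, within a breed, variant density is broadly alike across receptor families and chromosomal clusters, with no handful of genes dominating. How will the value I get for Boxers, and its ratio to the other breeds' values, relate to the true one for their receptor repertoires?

Sanger sequencing of a PCR product reads both alleles together, so eight dogs give you sixteen chromosomes per breed, with heterozygous sites confirmed on both strands. The mean distance between pairwise differences is the length sequenced divided by the average number of differences between two chromosomes, which is the reciprocal of nucleotide diversity. Because it is scaled to length, sequencing fewer bases mainly costs precision.

Using only 27 genes in Boxers could distort the comparison if those genes were unusually variable or conserved. That would require substantial differences among families or clusters, or a few genes carrying much of the variation. You have supposed neither is present, so the subset should represent the repertoire. It also contains enough sequence: at an illustrative one difference per 1,000 to 2,000 bp, two chromosomes would differ at roughly 13 to 26 sites, with several dozen variable sites across the sample. Choosing mostly unrelated dogs keeps close kinship from appreciably lowering diversity.

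Your Boxer value should therefore approximate the true value for its receptor repertoire, and its ratios to the other breeds should approximate the true ratios, with somewhat wider uncertainty than comparisons based on all 109 genes. A Boxer distance twice that of another breed would mean about half the nucleotide diversity. Enter the value with the number of dogs, genes and bases surveyed, and a confidence interval from resampling gene clusters, since neighbouring genes are linked.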